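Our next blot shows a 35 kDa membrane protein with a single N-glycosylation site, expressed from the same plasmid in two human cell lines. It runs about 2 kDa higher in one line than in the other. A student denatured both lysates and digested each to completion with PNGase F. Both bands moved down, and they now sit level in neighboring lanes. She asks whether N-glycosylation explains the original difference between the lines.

Take the ordinary reading, and attribute the difference to the N-glycans. The proteins ran apart with their glycans attached and ran together once those were removed.

When would you need more care? Endo H leaves one GlcNAc on the protein, and on a small membrane protein that extra 0.2 kDa can sometimes hold the band visibly above a PNGase F product. So if you were comparing products of the two enzymes, or asking whether an unexplained band had one sugar or none, you would run both digests side by side to learn what your gel resolves.

Here, however, both samples received PNGase F, and both shifted. That enzyme releases the entire glycan, including the innermost GlcNAc, so neither product has a stub. It also converts the glycosylated asparagine to aspartate in both samples alike. She is comparing equivalent products and needs no further calibration.

She should show the untreated and digested lanes together and report that N-glycosylation accounts for the visible difference. Identifying the sugars in each line would be a separate experiment.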